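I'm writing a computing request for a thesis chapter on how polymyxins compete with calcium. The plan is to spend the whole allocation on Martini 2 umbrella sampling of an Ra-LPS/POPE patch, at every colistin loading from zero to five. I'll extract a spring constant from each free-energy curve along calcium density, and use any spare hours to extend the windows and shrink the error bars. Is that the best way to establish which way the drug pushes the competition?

I would spend those spare hours differently, because a precise spring constant can still compare unlike states. Your patch will freeze as the bias strips out its calcium, and it will do so with less stripping once colistin is bound. That probably accounts for the rise in stiffness you should expect with loading. In CHARMM36 there is no freezing, and one colistin softens the curve by around 15%, though that switch changes parameters as well as resolution.

Budget first for an unbiased, colistin-free membrane. Use its mean lipid A phosphate root-mean-square fluctuation as the baseline, and graph the same quantity against calcium density for every window at all six loadings. Then make equal-duration maps of headgroup water for windows that fall low or enter a fit. Sharply localized density reveals frozen beads.

The chapter should describe comparisons that involve those windows as confounded. A fit restricted to densities where all six stay mobile is worth attempting, but it may be impossible or change nothing.

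Finally, request atomistic runs with and without peptide. They are expensive and can't say which model is right, but they will show whether your direction survives, so give them priority over longer windows.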